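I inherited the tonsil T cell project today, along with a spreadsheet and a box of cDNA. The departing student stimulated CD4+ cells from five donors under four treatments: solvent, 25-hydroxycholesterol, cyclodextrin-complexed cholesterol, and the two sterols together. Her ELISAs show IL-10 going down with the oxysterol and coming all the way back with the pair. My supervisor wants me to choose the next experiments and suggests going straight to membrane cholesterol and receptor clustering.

Before I spend months on membranes, what does this rescue establish? It points to cholesterol itself only if the pathway was still switched off in the rescued cells. I would expect two sterols to deepen the repression, but soluble cholesterol can actually undo the effect of 25-hydroxycholesterol on SREBP-2 targets. A complete rescue is just what a cancelled inhibition would look like.

So the cDNA comes first. I'll run LDLR, HMGCS1, FDFT1 and DHCR7 on all four treatments, compute 2^−(target Ct − reference Ct), and scale each donor's values to their solvent sample.

Should the genes still be down with the pair, bypass is likely and the membrane idea deserves a try. Should they be back up, I can't tell whether the cells used the added cholesterol, resumed their own synthesis or stopped experiencing the oxysterol. Intermediates would remain in play. My next experiment would then be an atorvastatin titration around 5 µM, with and without 250 µM mevalonate, and I'd measure cell cholesterol before calling anything a shortage.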